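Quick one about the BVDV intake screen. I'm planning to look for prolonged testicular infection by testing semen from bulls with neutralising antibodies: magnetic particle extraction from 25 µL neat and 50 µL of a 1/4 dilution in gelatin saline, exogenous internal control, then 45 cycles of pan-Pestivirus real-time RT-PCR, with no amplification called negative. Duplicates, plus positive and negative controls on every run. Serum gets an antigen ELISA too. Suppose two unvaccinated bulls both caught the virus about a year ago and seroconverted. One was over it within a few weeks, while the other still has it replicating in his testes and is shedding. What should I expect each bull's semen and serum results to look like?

The main thing I'd weigh is whether such a sensitive PCR could pick up leftover RNA in the recovered bull. Semen can stay positive for a while after an acute infection, so this matters in recently infected animals. But sperm production and epididymal transit take only about two and a half months, and RNA would have to survive several rounds of that turnover without replication. At a year, that is very unlikely to explain a reproducible positive.

The opposite risk is missing the shedder because semen inhibits extraction or PCR. Your diluted sample and internal control cover that well, provided a failed internal control makes the result invalid. His antibodies could hamper virus isolation, but they won't hide RNA from the extraction.

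Both bulls should therefore have neutralising antibodies and a negative serum antigen ELISA, because both have cleared the virus from their blood. The shedder's infection survives behind the blood-testis barrier, so serum won't distinguish them, even if his titre is higher. This differs from a classic persistently infected bull, which is usually antigen positive and antibody negative.

The recovered bull's semen should show no pestivirus amplification in either preparation, with a valid internal control. The shedder's should be positive, normally in both. The diluted preparation contains half as much semen, so expect it roughly one cycle later, or possibly earlier if the neat sample is inhibitory. For real intake bulls with unknown infection dates, repeat a positive on a later collection before calling it prolonged.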